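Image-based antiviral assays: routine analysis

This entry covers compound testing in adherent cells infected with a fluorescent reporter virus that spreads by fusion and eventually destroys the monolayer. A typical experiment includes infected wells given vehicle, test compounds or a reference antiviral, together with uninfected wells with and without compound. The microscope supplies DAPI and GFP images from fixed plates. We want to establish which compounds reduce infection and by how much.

A dying syncytium can lose its GFP while its nuclei remain on the plate. Any score requiring fluorescence counts those nuclei as uninfected, and a normal cell count may conceal the mistake. Vehicle wells are probably affected most, which makes useful compounds look weaker.

1. Follow a pilot infection with GFP, brightfield and Annexin V, then fix assays at or just before peak fluorescence. The evidence for signal loss comes from one virus and cell line, so your timing may differ.
2. Outline nuclei in DAPI and retain large aggregates. Default size filters can remove the fused cells you need.
3. Set the green threshold on uninfected wells and measure the area above it. This excludes background fluorescence.
4. **Build a separate syncytium mask using only DAPI.** Group closely spaced nuclei, for example with CellProfiler's SplitOrMergeObjects, then filter by area or nuclear count. This is the step that recovers dark syncytia.
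5. Adjust spacing and size until the mask captures manually identified syncytia, bright and dark, but almost nothing in uninfected wells of equal density. Inspect compound-only wells too, because drugs can cause clumping.
6. List cell number, GFP area, syncytium count and cluster area, normalised to the area imaged. Cluster area matters because several syncytia can become one.
7. If one score is needed, use the proportion of nuclei covered by at least one mask, which avoids double counting. Substitute DAPI-positive area throughout when nuclei cannot be resolved.
8. Express each infection measure as 100 × (vehicle − treated) / (vehicle − uninfected). Take control means from the same plate, since infection varies between plates.
9. Superimpose the masks and record how often syncytia lack GFP in each condition. Clustering adds little if this is rare, and it never restores detached cells.
10. Look for reduced GFP and syncytia with preserved cell number, confirming that pattern with the reference antiviral. Dim wells can otherwise reflect late infection, quenching or toxicity.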